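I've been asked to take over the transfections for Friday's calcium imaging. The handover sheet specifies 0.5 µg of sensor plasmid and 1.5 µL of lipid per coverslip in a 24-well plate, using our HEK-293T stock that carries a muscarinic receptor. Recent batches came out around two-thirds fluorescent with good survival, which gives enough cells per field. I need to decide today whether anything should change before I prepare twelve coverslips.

Could this be too much DNA? I would worry about that in a line like PC-3, where plasmid provokes interferon and a much smaller dose with the same lipid can give more expressing cells. Our stock is 293T, though, with hardly any cGAS, STING or IFI16, so I have little reason to expect a gain from cutting back. I'll follow the sheet. Twelve coverslips need 6 µg of plasmid and 18 µL of lipid, plus a tenth extra for pipetting. I'll check fluorescence and cell health before imaging, as usual.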